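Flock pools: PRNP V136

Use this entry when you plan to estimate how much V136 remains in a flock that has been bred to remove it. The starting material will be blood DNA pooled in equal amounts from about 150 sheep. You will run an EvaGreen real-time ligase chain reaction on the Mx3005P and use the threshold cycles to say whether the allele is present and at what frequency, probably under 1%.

1. Set the fluorescence hold to the shortest reliable time, starting at 30 seconds. This is the step to guard most closely. At 40 seconds, wild-type background emerges about two cycles earlier and both limits are about threefold poorer. Efficiency is unaffected, so a good standard curve will not alert you.

2. Take the reading at 75°C. Compared with 74°C, this tightens replicates and improves the quantification limit about threefold, though detection hardly changes.

3. Program ligation for 6 seconds at 54°C, because 12–24 seconds costs a factor of two to three in the limits.

4. Use one shortened probe per strand, with a predicted Tm of 65–67°C. The limits are three to four times better than with 69–70°C probes.

5. Amplify the target by PCR to plateau. Treat 10 µl with 2 units of exonuclease I and 15 units of Antarctic Phosphatase at 37°C for 90 minutes, followed by 68°C for 45 minutes, to lessen scatter. Dilute 400-fold for template.

6. Mix the reactions cold, which delays no-template signal. Use ordinary Taq ligase chemistry, as neither Pfu ligase nor gap filling detects less allele under these cycling conditions.

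7. Include frequency standards and about 25 wild-type samples, since some background always remains. Fit the standards to Ct = a + b × log10(frequency), and find the wild-type mean Ct, m, and standard deviation, s.

8. Calculate 10^((m − k × s − a)/b), using k = 3 for the detection limit and k = 10 for the quantification limit. Remeasure both after any timing edit, because timing shifts the background.

9. Run genomic mixtures of known composition to check the accuracy of the whole procedure.

10. Convert each flock's Ct with 10^((Ct − a)/b). Record "not detected" below the detection limit, "present" between the limits, and the frequency itself above the quantification limit.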